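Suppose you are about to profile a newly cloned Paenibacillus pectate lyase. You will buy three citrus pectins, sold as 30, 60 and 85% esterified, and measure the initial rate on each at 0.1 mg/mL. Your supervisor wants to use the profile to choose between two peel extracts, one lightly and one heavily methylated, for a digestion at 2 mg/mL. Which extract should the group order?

Notice that the digestion will be twenty times as concentrated as the assay. Dilute rates reflect Vmax/Km, whereas rate ratios approach the Vmax ratio as substrate rises. When Km differs far more than Vmax, a fivefold advantage can vanish over that span. Your three bottles may also differ in molecular weight, which can outweigh methylation. Smaller pectins often react faster, probably because their chains are shorter.

So measure methylation, size distribution, galacturonic acid and acetylation, including in samples of both extracts. Sonicate some methylated pectin, verify that it is smaller but equally methylated, and assay it beside the original and polygalacturonic acid at both concentrations. If size matters, you can expand to about fifteen pectins and regress activity on those four properties, standardized, plus methylation squared.

Next, run curves from 0.01 to 2 mg/mL on large pectins near 0, 55 and 80% methylation. Order by methylation only if the preference survives accounting for size and persists at 2 mg/mL. Otherwise, assay both extracts at 2 mg/mL and order the faster one.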